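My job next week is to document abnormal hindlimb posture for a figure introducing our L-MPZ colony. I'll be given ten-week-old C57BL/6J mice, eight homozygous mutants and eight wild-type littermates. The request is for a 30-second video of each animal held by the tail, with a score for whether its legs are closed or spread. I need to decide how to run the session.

Is half a minute enough for these animals? It would worry me with heterozygotes. Their neuropathy is mild, and they tend to hold their legs apart for a couple of minutes before gradually closing them, so a short clip would probably look normal. For them I'd want six minutes of film and a comparison of late hindlimb angles.

But every mutant on my list is homozygous. Those mice have their hindlimbs closed from the beginning and keep them that way, while wild types spread theirs. The contrast I'm supposed to document is already there in the opening seconds. Leaving them hanging for several more minutes would add stress and take up the afternoon without improving the answer.

I'll use one camera position throughout, write down what counts as closed before I start, and lower any mouse that shows distress. Someone else will rename the clips so that I can score without knowing genotype. Then I'll compare the two groups and specify homozygotes in the legend. The 30-second test goes ahead as requested.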